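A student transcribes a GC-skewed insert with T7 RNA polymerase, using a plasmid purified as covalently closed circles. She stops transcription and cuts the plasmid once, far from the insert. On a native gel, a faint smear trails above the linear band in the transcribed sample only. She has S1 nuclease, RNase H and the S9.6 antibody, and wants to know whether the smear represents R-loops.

The standard test is appropriate: remove the RNA with RNase H and look for loss of both the smear and any transcription-dependent S1 sensitivity.

That expectation can fail when an R-loop begins at a nick in the nontemplate strand. The displaced strand then has a free end and can fold on itself, so removing the RNA uncovers a template gap and increases S1 cleavage. This plasmid, however, was covalently closed during transcription, and the later cut lies far away. The displaced strand is anchored in duplex on both sides and should reanneal readily.

Divide the transcribed and untranscribed DNA into four portions each. Leave one untreated, and give the others S1 alone, RNase H alone, or RNase H followed by S1. Use an S1 dose that spares untranscribed DNA, and compare the products on a native gel. In separate aliquots, check for an S9.6 supershift that disappears after RNase H.

If RNase H removes the smear and supershift and leaves S1-resistant, full-length DNA, she can attribute the smear to R-loops.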